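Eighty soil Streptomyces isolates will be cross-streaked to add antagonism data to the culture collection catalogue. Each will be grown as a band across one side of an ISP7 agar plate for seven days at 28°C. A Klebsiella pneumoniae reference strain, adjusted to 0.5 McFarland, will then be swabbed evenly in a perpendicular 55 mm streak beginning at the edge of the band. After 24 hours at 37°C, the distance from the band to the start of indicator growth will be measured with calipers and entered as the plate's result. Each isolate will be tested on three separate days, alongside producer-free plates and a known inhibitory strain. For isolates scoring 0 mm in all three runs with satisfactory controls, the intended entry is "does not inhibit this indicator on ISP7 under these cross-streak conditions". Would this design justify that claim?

The proposed wording is narrow enough to dispose of several objections. An isolate might produce antibiotics on another medium, at another age or against another organism, but the entry claims none of these. Producer-free plates establish that Klebsiella grows on ISP7, the known inhibitor shows that antagonism is detectable, and three separate days make an isolated swabbing error unimportant.

What remains is whether 0 mm means that the streak was uninhibited. The calipers locate the first growth and record nothing beyond it. That is sufficient when suppression is complete beside the band and fades with distance. However, a week-old Streptomyces band also releases metabolites and enzymes and changes the local pH, any of which could favour the indicator. Simple feeding should matter little, since ISP7 already supplies glycerol and asparagine. Local protection is harder to exclude, because the activity of many antibiotics depends strongly on pH and the surrounding chemistry. If protection dominates at the band while an inhibitor reaches farther, Klebsiella could grow at the edge, fail over the next stretch and resume beyond it.

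Such a plate would score 0 mm despite visible inhibition. So would a streak that was markedly thinned but still reached the band. Both patterns would reflect the isolate's biology and could recur on all three days, while both controls behaved perfectly. Interrupted streaks are probably uncommon, and most zeros are likely to be true negatives. Among eighty diverse isolates, however, the recorded number would give no way to identify the exceptions, and catalogue users would have little reason to retest them.

The design therefore justifies the claim only with a small change to the readout. The culture conditions and replication can stand, but the whole 55 mm streak should be compared with that day's producer-free plate, with the position of any gap or thinning recorded alongside the distance. The negative entry should be reserved for isolates that allow continuous growth, no weaker than the control, along the full length in all three runs.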